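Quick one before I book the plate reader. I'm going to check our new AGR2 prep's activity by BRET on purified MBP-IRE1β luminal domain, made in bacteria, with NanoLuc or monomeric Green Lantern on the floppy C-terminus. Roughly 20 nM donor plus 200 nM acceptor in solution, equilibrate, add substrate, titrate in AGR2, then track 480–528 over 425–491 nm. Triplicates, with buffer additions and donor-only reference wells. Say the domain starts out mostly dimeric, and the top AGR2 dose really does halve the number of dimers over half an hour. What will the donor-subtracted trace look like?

Let's start with who pairs with whom. Once the subunits have equilibrated, a tenfold acceptor excess puts roughly 90% of dimeric donors beside an acceptor. Donor-only subtraction removes NanoLuc's substantial spill into the green window, so the remaining ratio is approximately proportional to the fraction of donor in dimers. The floppy tails affect its size, but preserve that proportionality.

Could we get signal without domain dimerisation? At 200 nM, acceptors are roughly 200 nm apart, while transfer needs distances below about 10 nm, so random encounters contribute very little. Acceptor absorbance across a well is roughly 0.01 or less, making reabsorption a small, steady offset. Monomeric Green Lantern and NanoLuc would need an affinity of a few micromolar or tighter to pair appreciably, and we have no reason to expect that. None of these should conceal a halving of dimers.

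We should also consider substrate use, because 20 nM NanoLuc is plenty of enzyme and the light may fade considerably over half an hour. Both windows fade together, however, so the ratio holds while counts remain well above background and below detector saturation. We can see that in the raw channels, and would mainly expect more noise late in the run.

So we expect a positive donor-subtracted baseline that stays roughly flat after buffer addition. After the top AGR2 dose, it should decline smoothly over the half hour to about half its starting value, levelling off if the reaction is reaching equilibrium. Lower doses should give smaller declines. For illustration, a net ratio of 0.10 would end near 0.05, although the unsubtracted ratio would fall by a much smaller percentage because it includes donor spill. We can go ahead and book the reader.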